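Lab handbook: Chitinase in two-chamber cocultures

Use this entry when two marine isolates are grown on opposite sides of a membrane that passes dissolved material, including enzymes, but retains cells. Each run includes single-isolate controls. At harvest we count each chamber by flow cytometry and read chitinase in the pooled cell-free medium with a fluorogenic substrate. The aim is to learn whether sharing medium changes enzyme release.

1. Record initial fluorescence slopes and verify that blended control supernatants add after dilution correction. Enzyme synergy or destruction invalidates the sums below.

2. Grow each isolate alone in the device to densities covering its control and coculture counts, fixing substrate and harvest time. Never skip this step. Activity can plateau, so per-cell scaling can make mere decline look like induction and extra growth look like repression.

3. Support dependent isolates with graded, ultrafiltered, enzyme-free spent medium. Require one curve across donors, because density must determine output.

4. Fit V(n) = un/(K + n), where u is the plateau and K the half-saturation density. Compare a proportional fit, because saturation needs testing in each system.

5. Sum the curves at coculture counts (P) and control counts (S). Check S against the summed control readings and retain that benchmark, since it suffices when both isolates stay on their plateaus.

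6. Report P − S as the population effect and observed activity minus P as apparent secretion change, because they can cancel. Propagate fitting and counting errors, since miscalibration can resemble regulation.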